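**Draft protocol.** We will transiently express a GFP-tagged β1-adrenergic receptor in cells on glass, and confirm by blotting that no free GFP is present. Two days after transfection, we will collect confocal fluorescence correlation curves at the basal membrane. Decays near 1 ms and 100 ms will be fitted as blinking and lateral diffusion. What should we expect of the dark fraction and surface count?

**Comments.** Location is being inferred from what gets detected together, which lets an unresolved compartment enlarge its neighbour's total. Likewise, a moderately spun "cytosol" retains small vesicles, whose cargo passes for free protein even when the standard purity markers look clean.

This focus takes in cytoplasm as well as plasma membrane. The blot cannot exclude full-length receptor on internal membranes, which diffuses through in roughly a millisecond. Expect both the dark fraction and the surface count to come out too high. Please amend as follows.

1. Fit slow 2D plus fast 3D diffusion, multiplied by a photophysics term initialized at 5–10 µs.
2. Compare its weighted residuals with those of the drafted model.
3. Remeasure a few cells at double the pinhole diameter.
4. If the fast time lengthens, report it as fast intracellular diffusion. Retain blinking only if that time is essentially unchanged.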